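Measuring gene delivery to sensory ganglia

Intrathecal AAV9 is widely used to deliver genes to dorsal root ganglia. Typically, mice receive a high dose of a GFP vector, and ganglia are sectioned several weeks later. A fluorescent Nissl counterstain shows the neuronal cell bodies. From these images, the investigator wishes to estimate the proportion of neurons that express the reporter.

A counterstain gives a fair denominator only if transduction leaves it intact. Very bright neurons can lose Nissl staining, possibly because overexpression disturbs their protein synthesis machinery. Others may disappear, leaving nodules of satellite cells. Selection by Nissl alone can therefore underestimate delivery while concealing injury.

Counting should proceed in two passes. A blinded observer first outlines N nucleated neurons without viewing GFP. The observer then inspects unsaturated GFP images for overlooked cells of neuronal size and shape with identifiable nuclei. One threshold from untransduced ganglia defines P positives in the first pass and A in the second. Each animal's percentage is 100 × (P + A)/(N + A), reported alongside 100 × P/N. This adjustment is unvalidated, and finding neurons without either signal requires another neuronal marker.

Injury is graded blind on neighboring hematoxylin and eosin sections, from none, through increased mononuclear cells, to nodules replacing neurons. Nodules never enter the neuron count, and where lesions exist, the percentage refers to survivors. Healthy tissue with a nearly empty second pass justifies Nissl-only counting until dose, lot, transgene or timing changes.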